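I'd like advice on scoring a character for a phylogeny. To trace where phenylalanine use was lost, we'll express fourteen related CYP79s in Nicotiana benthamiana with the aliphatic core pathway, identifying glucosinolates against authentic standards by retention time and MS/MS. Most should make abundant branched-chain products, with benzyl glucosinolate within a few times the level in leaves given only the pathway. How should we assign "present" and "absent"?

Misidentifying small peaks is the usual fear, but your standards and fragmentation spectra cover that. What concerns me is that any threshold would rest on a baseline which the things being scored may themselves shift. When a test subject both lowers the baseline and adds to the signal, the effects can cancel, and a positive looks like a negative.

Your baseline is the leaf's own benzyl glucosinolate, around 1 nmol/g. A highly active CYP79 can drive it below detection, maybe by competition, though the evidence is limited and weaker enzymes may do less. Scoring by difference could thus give false absences, particularly among your most active enzymes, and the tree would show losses that never occurred.

Allow a third state, "unresolved", because a value equal to the no-CYP79 control could come entirely from the leaf or entirely from the enzyme. In each batch, run that control and the valine- and isoleucine-using CYP79D2, with the same downstream genes and dose of each strain. Give the unsubtracted data beside both, with detection limits. Score a significant excess over the no-CYP79 leaves as present, and other detectable signals as unresolved. Where a peak persists although a comparably active CYP79D2 abolishes the background, test microsomes for oxime formation from phenylalanine alone. Reserve "absent" for enzymes whose product is undetectable with both the aliphatic and aromatic core sets, and define it in your legend as not detected in this host with those pathways.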